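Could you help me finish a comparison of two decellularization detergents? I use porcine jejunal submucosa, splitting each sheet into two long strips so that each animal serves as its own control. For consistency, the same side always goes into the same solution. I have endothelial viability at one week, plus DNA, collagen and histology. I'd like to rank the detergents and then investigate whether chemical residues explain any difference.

Viability data like yours come from two things together: the treatment and the tissue it happened to receive. This submucosa contains neighboring smooth and wrinkled regions, and long strips can isolate one from the other. The smooth region may give several tens of points more viability despite matching DNA, collagen and histology. Since that can invert the ranking, leave your detergents unranked and postpone the residue work.

First, look through saved tissue and photographs to see what each solution received. Next, prepare fresh sheets, label the regions by appearance and separate them. Most importantly, allocate pieces from each region of each animal randomly to both detergents. If you need intact sheets, cut across the gut so that each includes both regions, and sample those separately.

Read viability at seven days or later. Work out each animal's detergent difference within each region, then calculate means and confidence intervals across animals. Keep regions separate unless the differences agree.

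Published support is slim, so check your own smooth versus wrinkled gap, and confirm the winner by cell spreading.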